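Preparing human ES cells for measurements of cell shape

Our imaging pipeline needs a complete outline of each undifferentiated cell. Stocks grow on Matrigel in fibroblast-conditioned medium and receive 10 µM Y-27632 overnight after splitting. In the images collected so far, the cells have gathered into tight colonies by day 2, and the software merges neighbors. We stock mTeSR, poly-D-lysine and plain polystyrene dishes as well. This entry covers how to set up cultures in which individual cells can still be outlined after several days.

Choose the surface, medium and inhibitor exposure together. Thinner seeding on Matrigel falls short because cells form colonies there even in 10 µM Y-27632.

1. Use untreated polystyrene with fibroblast-conditioned medium and 10 µM Y-27632. This combination lets the cells attach and grow separately. Do not substitute mTeSR, in which they fail to attach to this plastic, probably for lack of attachment factors. If mTeSR is essential, use poly-D-lysine and expect more clustering.
2. Dissociate with trypsin-EDTA and seed about 10,000 cells/cm², so that few cells begin in contact.
3. Include the inhibitor at every feed. Junctions depend on ROCK keeping myosin II active, and an overnight pulse cannot be assumed to keep them loose.
4. Image the dish floor on days 2–3. Look for compact cells with large nuclei. By day 5, local crowding produces some small clusters.
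5. Passage every 3–4 days to limit that crowding. Allow roughly 32 hours per doubling, a little longer than on Matrigel.
6. Stain for Oct3/4 and E-cadherin to verify separation. The cell contact index is the number of Oct3/4-positive cells with linear E-cadherin at shared borders divided by all Oct3/4-positive cells. A blot cannot replace this, because total E-cadherin may stay constant as junctions disappear.
7. Score about 50–100 cells in at least five areas, in three independent experiments. Settle on a dose and density that give an index well below that of colony controls.
8. Confirm Oct3/4 and Nanog expression, three-germ-layer potential and the return of colonies on Matrigel without inhibitor. Appearance alone cannot tell you whether scattered cells remain pluripotent.

Support for this procedure comes from a single laboratory and includes no karyotypes, so check attachment and chromosomes in each line. Validate it afresh for induced pluripotent cells, ultra-low-attachment coatings, agitation or dense seeding.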